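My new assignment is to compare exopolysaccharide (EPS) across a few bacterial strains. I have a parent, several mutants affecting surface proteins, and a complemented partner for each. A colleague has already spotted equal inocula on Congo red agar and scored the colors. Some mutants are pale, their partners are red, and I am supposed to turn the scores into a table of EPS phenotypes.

A spot turns red when cells survive, multiply and make material that binds dye. Failure at any stage could give me these scores. Congo red can itself hinder envelope mutants at the customary 20–30 µg/mL, and surface protein mutations make that plausible here. The red partners don't settle it, since a repaired envelope would also tolerate the dye again.

My table therefore needs a survival column. I'll plate tenfold dilutions, three replicates each, on medium with and without Congo red. Dividing the first titer by the second gives plating efficiency, and dividing the parent's efficiency by each mutant's gives fold sensitivity.

The EPS column must come from other stains. I'll start with calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL on separate plates, lowering either if growth suffers. A known EPS-deficient strain should stain poorly.

Two weak stains with comparable growth will earn "reduced EPS." Normal stains will earn "no detectable defect," whatever the survival column says. The evidence for this artifact is narrow, so I won't presume it. If Congo red leaves growth and counts unchanged, I can set toxicity aside.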